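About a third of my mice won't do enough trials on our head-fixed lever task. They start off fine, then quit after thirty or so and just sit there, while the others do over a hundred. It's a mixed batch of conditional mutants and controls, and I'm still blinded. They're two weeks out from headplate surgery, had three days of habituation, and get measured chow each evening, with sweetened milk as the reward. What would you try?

Most likely they're full, since they start well. I'd try these in order:

1. Compare percent baseline weight between quitters and workers. If quitters are higher, adjust individual rations toward 85 to 90%, within your protocol, and shrink rewards to about 4 microliters.
2. Offer milk in the cage right after they quit. Eager drinking points to restraint stress or effort, so check headplate stability and posture, lighten the lever and add several short habituation days.
3. If they refuse despite low weight, or look bony, hunched or swollen, pause restriction and have the vet check for implant infection or other illness.

Have a colleague check whether quitting tracks genotype before excluding anyone, as it could be your phenotype. Meanwhile, end sessions just before they'd quit and lengthen gradually.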